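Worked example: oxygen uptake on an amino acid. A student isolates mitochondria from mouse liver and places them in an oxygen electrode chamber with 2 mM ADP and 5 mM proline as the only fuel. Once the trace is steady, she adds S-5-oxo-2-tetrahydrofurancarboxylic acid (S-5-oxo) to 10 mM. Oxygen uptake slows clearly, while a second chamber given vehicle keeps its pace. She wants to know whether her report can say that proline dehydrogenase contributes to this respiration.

The response of proline-driven respiration to S-5-oxo depends on the organ that supplied the mitochondria. At 10 mM, the compound inhibits in mouse liver but leaves mouse kidney essentially unchanged. An unmoved trace from kidney or an untested tissue therefore needs checking with tetrahydro-2-furoic acid (THFA), which works in both organs. This student used liver and saw inhibition, so the ordinary reading holds. She should calculate the fraction inhibited as 1 − (rate with S-5-oxo ÷ rate with vehicle) and report it as evidence that proline dehydrogenase contributes.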